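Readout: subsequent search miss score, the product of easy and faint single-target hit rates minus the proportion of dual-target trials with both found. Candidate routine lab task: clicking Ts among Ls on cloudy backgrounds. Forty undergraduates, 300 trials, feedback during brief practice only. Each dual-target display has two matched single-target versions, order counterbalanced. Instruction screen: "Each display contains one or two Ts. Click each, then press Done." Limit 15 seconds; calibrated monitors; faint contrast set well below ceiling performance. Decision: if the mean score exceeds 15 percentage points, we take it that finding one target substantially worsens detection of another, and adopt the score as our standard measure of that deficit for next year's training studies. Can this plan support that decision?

If finding one T impairs detection of another, both will be found less often than the single-target rates predict, and the score will be positive. Could I get 15 points with detection unimpaired?

The product is the right baseline for independent detections. Matched displays and counterbalancing cover difficulty and order, and the faint targets are off ceiling. Shared fluctuations in alertness would tend to raise joint success, lowering the score.

But the instruction guarantees at least one T. On a faint-only trial, someone who has found nothing knows a target remains, so can keep searching and finally click the likeliest candidate. On a dual trial, finding the easy T uses up that guarantee. With one easy-only display per dual display, the chance of a faint T is now a half, and the same doubtful candidate may reasonably go unclicked.

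Would that be large enough? Suppose easy detection is 95% and faint detection is 55% in both conditions. If best guesses and obligatory persistence recover 40% of the remaining faint-only targets, that rate becomes 73%. The score is then 0.95 × (0.73 − 0.55), or about 17 points. These figures are illustrative, but an inflated baseline alone could cross my threshold. More participants wouldn't help, and training could move the score simply by changing guessing.

I need the faint T to be equally likely whether or not an easy one is present. Adding a matched empty version of each display achieves that, giving 75 trials of each of four types.

The current plan cannot support the decision. I would add those target-absent trials, change the instruction to "zero, one or two Ts", and apply the 15-point rule only to that revised task.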